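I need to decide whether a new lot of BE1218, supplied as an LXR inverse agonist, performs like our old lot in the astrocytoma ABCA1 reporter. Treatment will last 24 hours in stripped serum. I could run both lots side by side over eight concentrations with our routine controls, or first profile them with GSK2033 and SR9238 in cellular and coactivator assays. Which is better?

That inherited label catches my eye. Related ligands can move one promoter opposite ways, probably by favouring different coregulators, and BE1218 may well activate this reporter while those two relatives suppress it. That would spoil any treatment groups built on the name.

But I'm comparing one compound with itself. Matching lots should give matching curves whether they rise or fall, so classification can't change my answer.

I'll take the direct route, with independent dilutions of both lots on the same plates, and accept the new one if its potency and plateau agree within our usual limits.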